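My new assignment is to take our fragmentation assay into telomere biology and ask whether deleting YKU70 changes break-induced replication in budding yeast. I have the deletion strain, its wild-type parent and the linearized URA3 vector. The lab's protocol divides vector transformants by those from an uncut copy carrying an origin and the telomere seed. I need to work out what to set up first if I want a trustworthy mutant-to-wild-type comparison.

I shouldn't assume a plasmid will transform well just because it needs no repair. In S288C pif1-m2, this kind of circle can give no colonies, while seed-free pRS416 transforms the cells. The seed is the probable reason. It isn't established that other telomere mutants behave that way, so I will check yku70 before trusting the denominator.

I'll transform parent and mutant with each circle separately, using equal amounts of DNA. For each strain, I'll divide seed-bearing colonies by pRS416 colonies. A much lower ratio in yku70 would mean our usual control is at a disadvantage there. Simply seeing some colonies won't settle it, since a depressed control count inflates repair efficiency and could hide a defect.

If the ratios are similar, I'll keep our circle. If the mutant's is much lower, I'll transform both strains in parallel with 100 ng of linearized vector or pRS416 and divide vector colonies by pRS416 colonies. Because the control changes the calculated efficiency, that switch will include measuring wild type again and leaving our older values out of the comparison.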